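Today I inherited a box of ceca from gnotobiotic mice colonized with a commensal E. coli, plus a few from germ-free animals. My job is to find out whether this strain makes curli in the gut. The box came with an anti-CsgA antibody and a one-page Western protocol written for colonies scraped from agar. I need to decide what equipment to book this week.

I should book the acid-compatible lyophilizer for three consecutive runs. Each SDS-washed pellet needs 500 µL of fresh 90% formic acid in the hood, an hour at −80°C and 24 hours of drying, three times over. The single treatment used for colonies can leave tissue curli stuck in the well, mimicking absence. I will therefore transfer the wells too, and seek CsgA monomer and dimer. This is extrapolated from Salmonella, so I will check that signal moves into bands across zero, one and three rounds, with germ-free tissue as background.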